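Selecting time points makes it practical to compare a doughnut-shaped activity pattern in recorded and simulated navigation neurons. Keeping the busiest moments favours recordings, whereas random selection favours simulations lacking rhythms, probably because busy moments are reliable in the former and noisy in the latter.

Benchmarking stem-cell-derived lung cells against donor cells has a similar difficulty. Giving both the supporting fibroblasts that donor cells require makes the derived cells lose identity markers, so they seem a poorer match than they are.

In each case, uniform treatment handicaps one candidate.

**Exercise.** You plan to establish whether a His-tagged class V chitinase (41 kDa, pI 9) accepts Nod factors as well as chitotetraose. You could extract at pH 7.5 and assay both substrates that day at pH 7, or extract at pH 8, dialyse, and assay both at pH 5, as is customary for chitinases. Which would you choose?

**Solution.** The substrates correspond to the two datasets or cell types, and the protocol to the selection rule or culture. The customary route can preserve chitin cleavage while concealing Nod factor cleavage, making the enzyme seem narrower than it is. Analogy cannot supply that direction. It is known from one enzyme, and the decisive step remains unidentified.

Take the first route. Unlike the lung cells, your substrates can start with shared conditions, provided that handling changes too. Elute at pH 7.5 with 600 mM imidazole, add an equal volume of glycerol at once, and neutralise. Dilute the fresh enzyme strongly, without dialysis, into 25 mM potassium phosphate, pH 7.0, and incubate for 12 hours at 37 °C. If the Nod factor survives, compare pH 5, 6 and 7 on one fresh preparation before accepting the result.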